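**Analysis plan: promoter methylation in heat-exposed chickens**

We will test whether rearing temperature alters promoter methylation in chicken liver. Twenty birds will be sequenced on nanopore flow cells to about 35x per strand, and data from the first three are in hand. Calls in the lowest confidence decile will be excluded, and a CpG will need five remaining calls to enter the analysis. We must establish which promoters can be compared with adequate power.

**Site availability.** We will count usable sites directly within each genomic context. Projections from mean depth assume random rejection, whereas rejection can concentrate at particular CpGs. Similar human pipelines can lose roughly a tenth of island sites. That figure is tentative and may not transfer to chickens, so we will remeasure it.

Using one genome-wide cutoff, we will record strand-specific total calls N and retained calls V in the first three birds. Filter loss will equal count(N ≥ 5 and V < 5) over all sites in the context. Contexts will be islands, GC-content bins, and promoters above and below an observed-to-expected CpG ratio of 0.6. Sites with N < 5 will be tabulated separately.

**Power.** Simulations will sample the observed promoter values of V.

**Sensitivity.** Tests will be repeated without sites where (N − V)/N exceeds 0.10. Because unmethylated sites may be lost preferentially, raising promoter means, any bisulfite validation will examine lost, high-rejection and other sites separately. Substantial losses will prompt evaluation of another caller or cutoff, since added depth may help little.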